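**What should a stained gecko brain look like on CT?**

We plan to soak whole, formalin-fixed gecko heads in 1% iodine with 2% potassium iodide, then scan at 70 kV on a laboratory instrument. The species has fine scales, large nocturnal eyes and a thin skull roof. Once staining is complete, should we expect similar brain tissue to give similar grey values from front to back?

**Best answer**

That depends partly on what else the rays cross. A laboratory tube emits a mixture of energies, and a very dense object removes the lower ones preferentially. The software assumes an unchanged beam, so it draws streaks around such objects and darkness between pairs of them.

Your candidates are the lenses. In fish they load heavily with iodine, although the evidence is only from pilots. If gecko lenses do likewise, the olfactory tracts and nearby forebrain may read too low, and you could mistake that for a tissue difference. Calibration against air and water won't remove so local an error.

Stain two spare heads, one with its lenses removed, and look for orbital streaks. If removal clears them, adopt the fish preparation: take out both lenses before staining, each through a small cut where cornea meets sclera. Free the attachments rather than pulling, and keep the eye cups in place to protect the optic nerves. A small fish's skull needs no opening, since regularly renewed stain reaches the brain in days, but scaly skin may be slower, so follow penetration by scanning at each change.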